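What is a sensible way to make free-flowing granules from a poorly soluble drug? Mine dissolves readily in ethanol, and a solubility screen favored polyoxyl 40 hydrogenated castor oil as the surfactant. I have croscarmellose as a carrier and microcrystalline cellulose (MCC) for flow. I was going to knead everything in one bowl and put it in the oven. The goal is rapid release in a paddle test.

Load the drug onto croscarmellose alone, and keep the MCC out until after drying. The one-bowl route can give excellent solubility and low crystallinity yet release slowly. Where that happens, adding MCC last may roughly double early release even though more surfactant does nothing.

1. Dissolve one part drug and 0.25–0.75 parts surfactant in minimal ethanol.
2. Knead with about 2.5 parts croscarmellose.
3. Dry for a day at 40 °C and sieve to roughly 0.3–0.85 mm.
4. Mix in dry MCC until Carr's index, 100 × (tapped density − bulk density) / tapped density, is around 20% or lower. You may need ten parts.
5. Let early dissolution decide the surfactant level.

Treat this as a starting point. Support for the recipe is limited to ezetimibe, results elsewhere are mixed, and drying on MCC can also accelerate release. Run your product beside a dry blend and an identical formula with MCC added before drying, using the same granule sieve cut. Keep whichever performs best at about ten minutes.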